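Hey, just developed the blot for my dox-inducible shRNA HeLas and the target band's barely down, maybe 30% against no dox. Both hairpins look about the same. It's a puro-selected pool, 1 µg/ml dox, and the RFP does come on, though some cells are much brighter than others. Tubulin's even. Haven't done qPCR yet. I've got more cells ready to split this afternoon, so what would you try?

My best bet is that the mixed pool is diluting a decent knockdown, given the uneven RFP and two hairpins behaving alike. The other main possibility is that the protein needs longer to turn over, especially if you harvested by 72 hours.

This afternoon, plate each hairpin with and without dox, keeping it at 1 µg/ml and replacing it every 48 hours. Harvest for RNA on day 3 and protein on days 3 and 6, splitting as needed. Add an extra induced dish so you can sort the brightest 20% on day 3 and blot them beside unsorted cells. Load 100%, 50% and 25% of the no-dox lysate too, because a saturated band can hide a good knockdown.

If the bright cells lose the protein, it's the pool. Expand sorted cells without dox, or pick a few clones if you have no sorter. If mRNA is down 80% or so but protein lingers, induce for longer. If it still won't drop by day 6, check the antibody against a knockout or validated siRNA sample, since you may be seeing a cross-reacting band.

If even the bright cells keep their mRNA, the hairpins are weak, and more dox is unlikely to help. I'd then test three or four new ones or move to CRISPRi, with siRNA as the quick option for short experiments.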